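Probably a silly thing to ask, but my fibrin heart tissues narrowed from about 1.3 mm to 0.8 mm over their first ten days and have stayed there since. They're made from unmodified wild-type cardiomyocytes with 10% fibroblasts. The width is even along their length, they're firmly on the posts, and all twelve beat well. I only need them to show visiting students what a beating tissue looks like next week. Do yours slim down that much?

Yes, that much slimming is normal for fibrin heart tissues. The cells compact the gel over the first week or two, then the width levels off. Even, well-anchored tissues that all beat are just what you want, so keep your usual feeding routine, including aprotinin if you use it.

For the visit:

- Feed them the day before, as beating can be irregular just after a medium change.
- Bring them out for only about ten minutes at a time, or use a heated stage, because they slow as they cool.
- Focus on a post tip at low magnification, where the movement is easiest to see.
- Record a short video beforehand as a backup.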